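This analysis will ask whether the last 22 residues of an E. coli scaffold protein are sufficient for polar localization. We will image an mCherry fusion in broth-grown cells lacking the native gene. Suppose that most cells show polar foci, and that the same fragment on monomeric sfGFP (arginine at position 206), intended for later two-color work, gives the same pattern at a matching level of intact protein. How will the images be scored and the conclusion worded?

We will score the mCherry images in the standard way and call the fragment sufficient.

Such a claim is at risk when mCherry foci are its only support. In liquid-grown E. coli, for example, the short peptide TlsN gathers at the poles with mCherry but scarcely does so with monomeric sfGFP. Here the fragment also localizes with monomeric sfGFP at matched abundance, so the conclusion does not rest on any property of mCherry. Dimerizing versions of sfGFP help to interpret a fragment that fails with the monomeric tag, and this analysis has no need of them.

The analysis will proceed as follows.

1. Use images from independently grown cultures, with growth phase, induction and exposure held constant for each construct. Choose fields in phase contrast so that fluorescence does not influence the choice.
2. Outline the cells, discard those cut off by the image edge or out of focus, and subtract the background.
3. Define a focus by its brightness relative to the cytoplasm of the same cell. Fix that threshold and the boundaries of the polar zones before revealing the sample names.
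4. For each culture, divide the number of cells with at least one polar focus by the total number scored.
5. Apply the same procedure to the full-length fusion and to free mCherry, which serve as the usual positive and negative references.
6. Report the value for each culture, along with the mean and spread, treating cultures as the replicates. Show the sfGFP values and protein levels in the same figure.
7. Limit the claim to localization, since any other activity of the fragment needs its own assay.

Given the supposed pattern, the report will state that the last 22 residues are sufficient for polar localization under these growth and expression conditions, and mCherry will remain our working tag.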